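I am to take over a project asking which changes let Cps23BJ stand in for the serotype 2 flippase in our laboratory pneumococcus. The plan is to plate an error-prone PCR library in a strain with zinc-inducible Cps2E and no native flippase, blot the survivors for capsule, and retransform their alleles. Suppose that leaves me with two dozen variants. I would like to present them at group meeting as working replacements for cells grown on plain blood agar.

Of two dozen, I should expect only about eight to deserve that description. Roughly two-thirds of Cps23BJ variants that rescue with zinc-induced Cps2E cannot support growth when Cps2E is under native control. Blots and retransformation deal with suppressors, but they let these failures through. Native entry probably delivers more precursor than a weak variant can flip. Added metals or flippase expression could also matter, so turning up the zinc won't settle it.

I need a recipient with native cps2E and an inducible copy of the serotype 2 flippase. I'll keep that copy on while putting each variant at the native flippase locus, so that even useless alleles give transformants. Then I'll spot serial dilutions on blood agar with and without inducer, next to strains carrying the native flippase and unmutated Cps23BJ.

Low capsule yield won't disqualify anything, since Cps29J makes under half the normal amount and still supports impaired growth with native entry.

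Wherever a variant grows uninduced, I'll delete the inducible copy to rule out leakiness. Those that still grow and make capsule go on my slide as replacements, and the rest as rescuing only under selection.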